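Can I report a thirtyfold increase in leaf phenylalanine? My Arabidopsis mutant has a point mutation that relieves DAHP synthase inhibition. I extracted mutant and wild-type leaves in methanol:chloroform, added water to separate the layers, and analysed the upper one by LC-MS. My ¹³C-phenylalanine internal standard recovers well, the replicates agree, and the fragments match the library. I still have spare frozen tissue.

Measure it again first. Mutants like yours can hold a hundred times the normal amount of arogenate, and your water step turns about half of that into phenylalanine. Wild type has little to convert, so the difference gets exaggerated. Your internal standard tracks losses and cannot reveal newly formed phenylalanine.

Re-extract the spare tissue. For each 175 µL of cleared extract, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Vortex, centrifuge, and freeze-dry the upper layer, then reconstitute in 100 µL of 80% methanol plus 1 mM NaOH.

The library match doesn't settle it either, because arogenate forms phenylalanine ions within the mass spectrometer. Resolve them on a zwitterionic HILIC column. At m/z 164.071 in negative mode, the peak matching your standard is phenylalanine, and the later one represents arogenate.

Inflation of up to sixfold is possible, though that estimate is thinly supported. Run your old preparation alongside to see your own bias, which will appear as higher phenylalanine with lower arogenate. Report the alkaline result.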